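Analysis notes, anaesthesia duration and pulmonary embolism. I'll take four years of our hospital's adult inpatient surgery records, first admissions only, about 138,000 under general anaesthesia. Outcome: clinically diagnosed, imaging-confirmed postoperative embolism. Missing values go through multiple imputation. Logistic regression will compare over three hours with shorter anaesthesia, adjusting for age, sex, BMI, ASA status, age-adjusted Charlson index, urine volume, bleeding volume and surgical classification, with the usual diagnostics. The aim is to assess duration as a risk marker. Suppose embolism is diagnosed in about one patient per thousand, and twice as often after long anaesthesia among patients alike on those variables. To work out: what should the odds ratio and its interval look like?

At one per thousand, I have about 138 embolisms, and that count sets my precision. The outcome is so rare that the odds ratio will practically equal the risk ratio. If roughly a quarter of patients have long anaesthesia, a doubling puts about 55 events in that group and 83 in the other. The standard error of the log odds ratio is then the square root of 1/55 + 1/83, or about 0.17. Duration overlaps with bleeding, urine volume and surgical class, so adjustment might raise that to roughly 0.20 to 0.25.

If my answer proved wrong despite clean diagnostics, where would I look? My first suspect would be who gets scanned, which the regression cannot see. Patients may be investigated more readily after long operations. To create the whole association, though, their embolisms would have to be detected twice as often as those of otherwise similar patients. A smaller difference seems more plausible, and my supposed doubling already concerns diagnosed embolism. This limits what I can say about silent clots without changing the expected estimate.

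I also wonder about adjusting away part of the effect, since bleeding and urine volume accumulate during surgery. That could matter for a total causal effect. But I am assessing a risk marker, and the doubling is specified among patients alike on those variables, so the model targets the right quantity. The cost is the precision I have already allowed for.

I expect an adjusted odds ratio near 2, with a 95% interval of roughly 1.3 to 3.1, somewhat wider if long anaesthesia is uncommon or closely predicted by the covariates. It will probably exclude 1, supporting duration as a marker of diagnosed embolism, while leaving the size of the association fairly uncertain.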